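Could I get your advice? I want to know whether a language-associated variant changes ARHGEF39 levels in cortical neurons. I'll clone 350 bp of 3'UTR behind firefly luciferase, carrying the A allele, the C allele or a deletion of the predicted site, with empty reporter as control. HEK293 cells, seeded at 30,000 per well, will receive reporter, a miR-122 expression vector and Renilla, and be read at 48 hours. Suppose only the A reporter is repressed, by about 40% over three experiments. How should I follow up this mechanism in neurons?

Repression of A, but not C or the deletion, would suggest to me that the A allele makes a working miR-122 site. Could that be peculiar to HEK293 cells? Seed pairing and Argonaute work much the same way in neurons, so the host machinery is a small concern.

The bigger question is whether neurons have the repressor, since here it is supplied from a vector. miR-122 is overwhelmingly a liver microRNA, with at most traces in cortex. Appreciable repression generally needs roughly hundreds of copies per cell, and cortical neurons are likely to fall far short. Adding miR-122 to neurons would probably reproduce the effect without showing that it happens naturally.

I therefore expect no meaningful miR-122-dependent allele difference in cortical neurons. Before investing in that mechanism, I'd quantify mature miR-122 and ARHGEF39 in human cortical neurons and progenitors, with liver as a positive control for miR-122. If it is negligible, I'd drop it and test the variant directly, using the three reporters without added microRNA, then ARHGEF39 RNA and protein in isogenic A and C neurons. Any difference would prompt a search for a neuronally expressed microRNA or RNA-binding protein that recognises the site.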